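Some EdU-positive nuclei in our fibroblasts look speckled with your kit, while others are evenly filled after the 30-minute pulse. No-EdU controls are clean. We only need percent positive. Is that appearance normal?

Yes, that's normal. DNA replicates at discrete sites whose arrangement changes through S phase, and a 30-minute pulse captures each cell at its own point in that sequence. Early S phase gives many fine foci that can look like an even fill, mid S phase labels the nuclear edge and the areas around nucleoli, and late S phase gives fewer, larger spots. Your clean no-EdU controls support this being real incorporation.

Count both the speckled and the evenly filled nuclei as positive, and divide by the total number of DAPI or Hoechst nuclei. Set the threshold from your no-EdU control and keep it and the exposure constant across samples. If you score automatically, check a few sparsely speckled nuclei by eye, since their low mean intensity can put them below the cutoff. A few hundred nuclei per sample across several randomly chosen fields is usually enough.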